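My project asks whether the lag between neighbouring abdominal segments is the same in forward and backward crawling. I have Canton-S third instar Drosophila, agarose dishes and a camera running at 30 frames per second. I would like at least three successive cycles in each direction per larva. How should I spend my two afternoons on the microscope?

Most people would keep filming until the larvae reversed. However, these animals travel backward under 1% of the time and seldom exceed two waves, so your afternoons would yield little.

Record forward crawling first. Then tie one dental floss filament around the thorax, trying a tension that indents without cutting, and film for another 1–2 min. This induces backward runs, reportedly 3–10 waves long.

Spend the first afternoon confirming that about ten larvae respond and recover after untying. If they do, spend the second comparing forward with induced backward crawling.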